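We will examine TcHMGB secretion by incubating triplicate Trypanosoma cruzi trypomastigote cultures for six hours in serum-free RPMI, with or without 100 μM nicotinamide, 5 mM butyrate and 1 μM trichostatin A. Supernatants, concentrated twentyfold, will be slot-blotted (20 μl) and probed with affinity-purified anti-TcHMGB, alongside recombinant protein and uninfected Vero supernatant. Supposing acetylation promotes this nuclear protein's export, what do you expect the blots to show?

I'll start with what the inhibitors should do. Butyrate and trichostatin A inhibit zinc-dependent deacetylases, while nicotinamide acts on sirtuins. Acetyl groups generally turn over in minutes to hours, so six hours gives reasonable time for acetylated TcHMGB to accumulate, leave chromatin and, on the stated assumption, reach the medium.

Could dying parasites produce the same signal? Each slot represents 400 μl of culture, so a little lysis could contribute background, and a slot blot cannot tell how the protein got out. To create a treatment difference, though, the inhibitors would have to cause extra lysis, since both groups experience serum withdrawal. Trypomastigotes normally remain motile for several hours in glucose-containing medium without serum. They also don't divide, which limits the relevance of the inhibitors' antiproliferative effects, and the exposure is short and the nicotinamide dose modest. As a rough illustration, if 2% lysed at baseline, a threefold signal from leakage alone would require about 6% with treatment. I don't expect this exposure to triple membrane failure, although endpoint cell counts with propidium iodide exclusion would be a simple way to support calling the release secretion.

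I also wonder whether acetylation could hide the protein from the antibody. An affinity-purified antibody is usually polyclonal, and unless it was raised against one lysine-rich peptide, many epitopes would have to be lost together to cancel an increase. That seems unlikely.

I therefore expect stronger TcHMGB slots from the inhibitor-treated cultures, with a weaker, possibly faint, signal from untreated parasites. Recombinant protein should be clearly positive, and uninfected Vero supernatant should be at or near background. With equal parasite numbers and comparable viability, that pattern would support acetylation promoting TcHMGB release, although the blot would not show that TcHMGB itself is the acetylated target.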